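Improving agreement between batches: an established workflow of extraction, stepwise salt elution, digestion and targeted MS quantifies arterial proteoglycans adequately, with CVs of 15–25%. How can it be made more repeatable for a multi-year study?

The biggest gain will probably come from taking a common reference material through the whole workflow in every batch and normalising to it. Cryopulverise pooled artery and store single-use aliquots at −80°C, making twice what you expect to need. Run three per batch, plus a separate QC pool to check independently that the correction helps. CVs of 10 to 15% are a reasonable target.

Before changing the protocol, find where the variation enters. On three separate days, compare triplicate injections, digests of one eluate, fractionations of one extract and extractions of one powder. Work on the stage where the variance rises most.

Extraction and salt elution are my likeliest suspects. Dissect consistently, powder before subsampling, and fix the buffer ratio, time and temperature. Keep resin volume and loading constant, and check the conductivity and pH of loads and buffers, since small differences move proteoglycans between fractions. If you don't need separate fractions, use one wash and a single high-salt elution.

Digestion comes next. Standardise desalting, chondroitinase treatment and trypsin conditions, for example 1:50 for 16 hours at 37°C. Heavy peptides only correct for what happens after their addition, and ordinary ones miss digestion variability, so consider cleavable extended versions if that step dominates. A distinguishable proteoglycan from another species, added at extraction, can track recovery. Quantify two or three peptides per protein, avoiding those prone to oxidation or missed cleavage.

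For long-term drift, buy large single lots of resin, enzymes and standards, and store heavy peptides as concentrated single-use aliquots in low-binding tubes. Bridge any lot or instrument change with about ten shared samples. Set acceptance rules beforehand, such as QC within 20% of target, and chart every batch.

Finally, balance study groups across batches and keep each participant's samples together, because normalisation cannot reliably rescue a batch confounded with biology. If agreement remains poor, bank the tissue and process it in a few large campaigns with duplicate preparations.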